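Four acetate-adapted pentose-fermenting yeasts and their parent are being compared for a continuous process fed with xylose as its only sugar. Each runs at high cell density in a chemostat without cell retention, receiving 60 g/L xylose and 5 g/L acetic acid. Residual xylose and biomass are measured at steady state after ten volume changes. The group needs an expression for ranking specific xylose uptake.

The natural starting point is a xylose balance, and here it suffices. With dilution rate D, feed concentration F, residual concentration S and biomass concentration X, supply minus outflow and consumption gives dS/dt = D(F − S) − qX. At steady state, dS/dt = 0, so q = D(F − S)/X.

In short, dense batches, measured q also reflects any delay in switching from glucose, which can reorder strains and warrants testing both glucose and xylose precultures. These populations have spent many generations on xylose, and their process involves no switch. Rank them by q at matched dilution rate, pH and aeration.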